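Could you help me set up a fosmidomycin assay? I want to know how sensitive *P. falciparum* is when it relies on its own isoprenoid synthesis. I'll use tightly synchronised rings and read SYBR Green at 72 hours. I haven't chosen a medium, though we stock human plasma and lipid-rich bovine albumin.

Stage variation is the usual worry, but your synchronisation covers that. What concerns me is judging one pathway by an outcome that another can maintain. Worms can still learn an odour with one neuron type silenced, probably because others compensate.

Your parasites compensate by salvaging prenols, which are isoprenoid alcohols, so you would underestimate their sensitivity. Just 10% plasma supplies enough, probably as geranylgeraniol, that removing its lipids cuts the IC50 about threefold.

Compare whole and delipidated portions from each donor. Dialyse out the solvent, supplement the delipidated medium with 30 µM each of palmitate and oleate plus 6 µM cholesterol, and centre its doses threefold lower. Some salvage persists there, and your albumin carries geranylgeraniol too. For the baseline you want, request a prenol kinase knockout, which cannot use prenols, and extend its doses well over tenfold downward.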